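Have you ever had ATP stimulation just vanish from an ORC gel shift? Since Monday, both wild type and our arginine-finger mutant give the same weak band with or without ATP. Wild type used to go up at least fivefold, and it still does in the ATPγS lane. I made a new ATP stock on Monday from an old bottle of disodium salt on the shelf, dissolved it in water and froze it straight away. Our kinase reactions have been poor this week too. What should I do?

Your new ATP stock is almost certainly the problem. The ATPγS lane shows that wild-type ORC, the probe and the gel are fine, and the kinase reactions failed in the same week. Judge the fix by wild type, because the arginine-finger mutant (Orc4-R267A in yeast) can bind weakly even with good ATP when salt and competitor are high.

My first suspect is the powder, because ATP kept at room temperature picks up moisture and breaks down to ADP and phosphate. The second is acidity. Disodium ATP in water sits at around pH 3 and can pull down a lightly buffered reaction, especially at several millimolar. You may have both problems. Also check your arithmetic, since a tenfold slip is easily made.

Spot some stock on pH paper, then do the same with a complete mock reaction. Next, run one gel with wild type and these lanes: no nucleotide, ATPγS, Monday's ATP, Monday's ATP after neutralising, and a trusted ATP borrowed from a neighbour. If neutralising restores the shift, it was the pH. If only the borrowed ATP works, discard the bottle. In the unlikely event that neither works, remake the binding buffer and magnesium, keeping magnesium a few millimolar above the ATP.

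I would replace the stock regardless. Either buy a neutralised 100 mM solution or dissolve fresh powder on ice, bring it to pH 7.0 to 7.5 with NaOH, and make it up to 100 mM. Check the concentration at 259 nm using an extinction coefficient of 15,400 per molar per centimetre, so a 1:2,000 dilution should read about 0.77. ADP absorbs identically, so this tells you nothing about degradation. Freeze small aliquots, store the powder desiccated at minus 20 °C, and let the bottle warm before opening it.

Finally, warn anyone sharing Monday's stock, remake any buffers containing it, and repeat this week's kinase reactions and mutant comparisons.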